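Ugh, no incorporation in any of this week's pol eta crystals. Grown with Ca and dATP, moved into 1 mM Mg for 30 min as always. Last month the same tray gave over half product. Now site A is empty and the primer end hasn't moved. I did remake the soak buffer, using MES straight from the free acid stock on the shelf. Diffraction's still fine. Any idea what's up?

My bet is that the new soak is too acidic. Untitrated MES free acid sits around pH 3 to 4, and pol eta crystals react well near 6.8 to 7.0 but barely at 6. Low pH weakens magnesium binding at site A and disfavors deprotonation of the primer hydroxyl, which fits your empty site and unmoved primer. The lattice can survive conditions that stop the chemistry.

Check the leftover soak with a pH strip, alongside last month's if you have any. If it's low, titrate the MES with KOH or NaOH, whichever you used before, and confirm that the complete solution is at your usual pH, since PEG can shift it. MES buffers weakly at 7, so add the last of the base slowly.

If the pH is right, I'd consider these, in order:

- The new soak may be short of free magnesium. At 1 mM, a dilution slip or a little EDTA or citrate is enough. Remake it from a trusted stock solution, since solid MgCl2 takes up water.
- Calcium may have gone in if you followed the growth recipe, and it would compete with magnesium. Leave it out and rinse the crystals before soaking.
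- The tray may have aged, with dATP hydrolyzing in the drops. Look for weak gamma phosphate density in this week's maps, and replenish with fresh dATP or set a new tray.

For the next run, soak two or three crystals in corrected buffer with 1 mM magnesium for 30 minutes, and another pair with 10 mM, all at your usual temperature. Product in both means you've fixed it. Product only at 10 mM points to too little free magnesium or competing calcium. If neither reacts, move to fresh crystals and nucleotide.

Any unfrozen crystals from the bad soak may still react in the corrected buffer, so try those first. And label that bottle as unadjusted before it catches someone else.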